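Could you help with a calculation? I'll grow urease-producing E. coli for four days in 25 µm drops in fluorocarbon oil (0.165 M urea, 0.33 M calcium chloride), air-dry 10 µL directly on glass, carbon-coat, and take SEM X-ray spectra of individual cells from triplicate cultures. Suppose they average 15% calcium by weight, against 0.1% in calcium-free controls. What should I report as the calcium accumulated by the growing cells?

My first instinct is to subtract the control and get 14.9%, but I need to know where that calcium was before the sample dried. Nothing in this procedure removes the medium, so everything dissolved in each drop ends up on or around its cells.

A 25 µm drop holds about 8 pL, which at 0.33 M contains roughly 110 pg of calcium. An E. coli cell has a dry mass of roughly 0.3 pg, so bringing it to 15% calcium takes only about 0.05 pg. That is around 0.05% of the drop's supply, and even a hundred cells would need only 5%. Could urease have used up the dissolved calcium first? Each urea yields one carbonate, so 0.165 M urea can precipitate at most half of it. At least 0.165 M remains to dry down as calcium chloride, itself roughly 27–36% calcium depending on hydration. Drying could also precipitate more carbonate. The residue is therefore ample to produce the entire reading.

I also doubt that the spectrum isolates a cell, because the beam samples a region around a micrometre or more across, including any crust and nearby crystals. The glass seems a minor contributor, given the 0.1% control. But that control has no calcium salts to deposit, so subtracting it cannot correct the main error.

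I wouldn't report any value for calcium accumulated during growth from these data. I would report only that unwashed, dried cell-containing spots contained about 15% calcium, including medium residue. Real mineralisation may well have occurred. To measure it, I would break the emulsion, wash the cells briefly in calcium-carbonate-saturated water before drying, and check that the chlorine signal has gone. I would process urease-negative cells in the same calcium medium alongside, plus cells exposed to it just before harvest. Polarised light or Raman microscopy of intact drops would show whether mineral exists before drying.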